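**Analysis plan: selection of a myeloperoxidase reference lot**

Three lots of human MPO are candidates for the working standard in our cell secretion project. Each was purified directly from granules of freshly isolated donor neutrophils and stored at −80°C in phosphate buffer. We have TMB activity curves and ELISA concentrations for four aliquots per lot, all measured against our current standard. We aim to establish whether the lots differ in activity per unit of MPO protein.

These data arise from thawing granule-derived enzyme and assaying it straight away for activity and antigen in separate wells. Such ratios can mislead when MPO accumulates in culture medium, where hydrogen peroxide destroys activity but spares ELISA signal. That situation requires catalase during conditioning. These lots never passed through culture medium, so the ordinary calculation applies. We will compute 100 × active MPO / total MPO for every aliquot, report each lot's mean and confidence interval, and interpret differences as differences in the preparations' specific activity.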